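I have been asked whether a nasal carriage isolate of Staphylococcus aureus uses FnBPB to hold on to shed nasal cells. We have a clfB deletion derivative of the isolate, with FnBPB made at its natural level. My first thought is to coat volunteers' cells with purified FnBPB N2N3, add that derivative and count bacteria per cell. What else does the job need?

I need a second blocker, because unchanged counts wouldn't rule FnBPB out. On healthy corneocytes, its own domain fails to measurably block at least one ClfB-negative strain expressing FnBPB from a plasmid, with clumping reported. ClfB N2N3, which shares the ligand loricrin, does block. Nasal cells could differ, so I'll check.

I'll split each volunteer's cells between no treatment and 6 µM N2N3 from FnBPB, ClfB or ClfA, my intended nonbinding control. Provided ClfA changes nothing, I'll keep FnBPB's domain if it lowers counts without clumps. Failing that, I'll call it inconclusive and use ClfB's if it inhibits.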